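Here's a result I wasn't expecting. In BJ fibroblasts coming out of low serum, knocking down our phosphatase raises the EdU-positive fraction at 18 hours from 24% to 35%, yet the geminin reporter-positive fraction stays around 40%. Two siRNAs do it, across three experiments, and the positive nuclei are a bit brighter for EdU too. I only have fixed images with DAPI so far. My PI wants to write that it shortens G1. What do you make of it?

I wouldn't write that yet. Geminin accumulates once APC/C-Cdh1 switches off, so reaching that point earlier should raise that fraction too. After starvation, detectable replication can trail reporter onset, though that needs checking in BJ cells. My best bet is that knockdown shortens this lag or speeds DNA synthesis, which would brighten nuclei and lift weak ones over your EdU threshold. Alternatively, more control cells have already reached G2.

In your existing images, plot EdU against integrated DAPI for geminin-positive cells. Are the controls' EdU-negative cells faintly labelled, truly negative at 2N, or 4N? Those patterns favour slower synthesis, delayed onset and G2, respectively.

Then run 20 minute EdU pulses every two hours from 12 to 24 hours, scoring both markers. Earlier APC/C inactivation should shift both onsets, though that measures G0 exit plus G1. A shorter lag shifts only EdU, and may need reporter movies ending in an EdU pulse to resolve. If only brightness changes, use DNA fibres to check fork speed.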